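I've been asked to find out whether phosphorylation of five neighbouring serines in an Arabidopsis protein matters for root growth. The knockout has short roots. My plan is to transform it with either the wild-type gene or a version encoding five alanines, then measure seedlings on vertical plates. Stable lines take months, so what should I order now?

I need partial mutants too. Replacing an entire cluster can give a normal phenotype while replacing part of it causes clear defects. That is established in yeast Ltv1 and untested for my plant protein, so I'll treat normal roots in the five-alanine line as inconclusive about phosphorylation.

Different subsets can behave differently, which means one won't do. I'll order alanine substitutions at serines 1–3, 3–5 and 1/3/5 together with the full mutant, transform them in one batch, and judge root length across all of them against wild-type rescue and the knockout.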